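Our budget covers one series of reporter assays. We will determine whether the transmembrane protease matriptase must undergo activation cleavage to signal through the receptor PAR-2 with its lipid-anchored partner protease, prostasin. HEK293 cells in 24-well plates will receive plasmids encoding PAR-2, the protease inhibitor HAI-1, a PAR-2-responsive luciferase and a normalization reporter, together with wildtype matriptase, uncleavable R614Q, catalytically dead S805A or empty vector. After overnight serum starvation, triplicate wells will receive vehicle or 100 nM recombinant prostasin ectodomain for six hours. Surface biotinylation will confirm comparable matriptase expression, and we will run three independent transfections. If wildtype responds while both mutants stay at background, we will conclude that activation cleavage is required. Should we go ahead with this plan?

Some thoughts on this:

Prostasin normally sits on the membrane, and this plan supplies it as a soluble ectodomain, so I need to ask whether that substitution affects wildtype and R614Q equally. At 100 nM there are about sixty molecules per cubic micrometre. Just a hundred anchored molecules per square micrometre, confined to a layer ten nanometres deep, would give ten thousand per cubic micrometre, or roughly 17 µM, already oriented beside matriptase and PAR-2.

Wildtype could tolerate that difference, because a little cleavage creates fully active matriptase, which can activate more. R614Q has no such amplification. However, matriptase zymogen has weak intrinsic catalytic activity, and it might signal when held in a complex with anchored prostasin. Soluble prostasin could therefore give exactly the anticipated pattern even if cleavage is dispensable with the natural partner. S805A would not reveal the problem, since it lacks catalytic activity in either setting.

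Could HAI-1 be hiding the mutant's activity instead? It inhibits both proteases, but it also supports matriptase trafficking and restrains spontaneous signalling, and it binds activated matriptase more readily than the zymogen. I would keep it. Poor surface delivery of R614Q is covered by biotinylation. Direct stimulation of PAR-2 by prostasin, or through endogenous proteases, would show in the empty-vector wells, while normalization and three independent transfections should handle ordinary variation.

I would change the plan before spending the budget. Add cotransfected full-length, lipid-anchored prostasin as a third condition beside vehicle and ectodomain, for all four matriptase groups, with total DNA held equal. That takes each transfection from twenty-four wells to thirty-six. I cannot be sure that R614Q will signal, but I think the risk of missing it with soluble prostasin is substantial. If it rises above S805A and empty vector with anchored prostasin, cleavage is not essential. Conclude that cleavage is required in this system only if R614Q stays at background there too while wildtype responds.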